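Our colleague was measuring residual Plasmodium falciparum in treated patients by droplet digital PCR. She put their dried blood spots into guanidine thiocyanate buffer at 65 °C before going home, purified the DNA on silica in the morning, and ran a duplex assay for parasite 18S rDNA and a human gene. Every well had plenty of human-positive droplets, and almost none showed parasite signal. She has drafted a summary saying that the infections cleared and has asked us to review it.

The usual check is to accept a negative when the human gene amplifies, but that control can hide parasite loss. Overnight lysis in hot guanidine thiocyanate can make scarce Plasmodium DNA undetectable while human recovery improves, and droplets cannot count template lost during extraction. She should lyse spare spots for one hour at 65 °C and purify them immediately, alongside a blank and a low-density parasite-positive spot. The evidence comes from one laboratory, so she should compare both timings on known weak positives, judging by parasite copies. Until then, clearance is unproven.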